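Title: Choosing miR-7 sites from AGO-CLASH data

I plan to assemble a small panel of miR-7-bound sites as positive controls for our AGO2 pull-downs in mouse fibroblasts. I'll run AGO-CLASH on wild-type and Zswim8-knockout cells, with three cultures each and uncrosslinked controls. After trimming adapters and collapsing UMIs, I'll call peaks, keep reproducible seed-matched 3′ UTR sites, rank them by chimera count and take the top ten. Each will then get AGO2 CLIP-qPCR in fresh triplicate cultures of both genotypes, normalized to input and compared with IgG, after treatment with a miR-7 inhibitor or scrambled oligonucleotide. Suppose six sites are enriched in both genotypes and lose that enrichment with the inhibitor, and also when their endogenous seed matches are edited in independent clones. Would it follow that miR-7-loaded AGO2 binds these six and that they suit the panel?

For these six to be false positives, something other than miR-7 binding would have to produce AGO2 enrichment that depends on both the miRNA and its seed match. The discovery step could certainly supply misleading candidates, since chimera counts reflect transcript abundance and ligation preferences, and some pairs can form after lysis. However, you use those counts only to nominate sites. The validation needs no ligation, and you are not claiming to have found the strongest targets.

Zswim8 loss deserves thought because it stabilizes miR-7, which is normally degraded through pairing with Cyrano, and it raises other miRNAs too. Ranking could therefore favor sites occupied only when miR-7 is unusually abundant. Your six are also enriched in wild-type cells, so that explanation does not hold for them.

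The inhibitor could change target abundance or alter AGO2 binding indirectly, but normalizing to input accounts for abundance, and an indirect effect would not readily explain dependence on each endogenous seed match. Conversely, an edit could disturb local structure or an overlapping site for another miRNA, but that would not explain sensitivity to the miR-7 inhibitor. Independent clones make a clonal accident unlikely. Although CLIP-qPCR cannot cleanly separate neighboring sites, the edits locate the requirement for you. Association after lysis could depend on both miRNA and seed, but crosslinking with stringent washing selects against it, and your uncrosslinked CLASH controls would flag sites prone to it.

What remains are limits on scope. These results do not show that a site represses its transcript or triggers miR-7 degradation. Does the panel need either? Ranking by count could mislead if you were using the Zswim8 knockout to hunt for degradation triggers, since most chimeras come from ordinary targets and a real trigger can sit well down the list. Findings on that are mixed, so it would need checking in your own cells. Your stated aim, however, is positive controls for AGO2 pull-downs, and abundant, readily recovered sites serve that aim well.

Reranking by 3′ pairing and conservation could discard perfectly good binders and would require another round of CLIP-qPCR and editing for their replacements, probably taking months. Measuring miR-7 and its passenger strand in every edited clone would cost less, but a site would stay in the panel whether or not it affected miR-7 turnover. Neither effort could overturn the binding evidence.

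Go ahead as planned. On the results you describe, miR-7-loaded AGO2 very probably binds these six sites, and they suit the panel in these fibroblasts under comparable pull-down conditions.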